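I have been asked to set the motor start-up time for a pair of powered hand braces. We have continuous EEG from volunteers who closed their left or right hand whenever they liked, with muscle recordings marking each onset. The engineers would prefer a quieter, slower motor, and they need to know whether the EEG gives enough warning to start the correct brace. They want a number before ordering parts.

The brace will never know that a grasp is coming, so my analysis cannot know either. If I align to muscle onset, I drop every occasion when the same brain state passed without a grasp. Slow activity also keeps the classes separable backward in time. I could get a long accuracy ramp that merely measures relaxation time, and we would buy the wrong motor. Shuffling labels would not warn me, since those epochs truly differ.

The number must come from a forward test, which takes three steps.

1. I will keep all the idle stretches and cut windows on a regular clock, using only past samples.

2. I will label each window with the next hand used, and also as left, right or nothing within horizons spanning the motors' start-up times. Test data will keep their natural excess of nothing. I must not regroup windows by time left until the grasp, which would bring the bias back.

3. On held-out blocks, I will estimate I = H(R) − H(R|S), the information that signal S gives about outcome R, as the drop in log loss from a model without EEG. Which hand and when get separate scores, and the brace needs both.

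Someone will still want the aligned plot, so it needs a fair null.

4. I will cluster the EEG patterns into states and estimate their transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, with λ the eigenvalue of second-largest magnitude. I will pick history length by held-out likelihood and check τ across state counts.

5. I will simulate those dynamics, letting an independent random gate release grasps from hand-associated states at our observed rate. If my aligned classifier draws the same ramp there, its onset shows no early decision.

I will quote only horizons that pass the forward test. Some may, especially if waits are comparable to τ. This procedure needs plenty of data and is supported only by simple models, so I want to replay a fresh session as if live before we order.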